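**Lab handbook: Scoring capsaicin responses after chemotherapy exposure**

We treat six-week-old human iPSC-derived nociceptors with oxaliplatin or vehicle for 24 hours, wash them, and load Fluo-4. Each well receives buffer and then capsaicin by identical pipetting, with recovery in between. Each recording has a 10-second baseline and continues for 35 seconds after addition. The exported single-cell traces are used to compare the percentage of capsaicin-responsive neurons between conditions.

These traces reflect both the compound added and the force of moving liquid. Oxaliplatin can make neurons respond to that force, so buffer recordings may contain real signals.

1. Calculate ΔF as smoothed peak minus the preceding baseline, so that each addition has its own reference.
2. Before comparing conditions, fix a ceiling, C, above the noise in pooled vehicle-well buffer recordings and below clear capsaicin responses. Keep acquisition settings constant, because C depends on them.
3. **Set each well's cutoff to min(buffer mean + 3 SD, C), using all its cells, and count capsaicin responses above it.** This step matters most, because uncapped cutoffs rise with real buffer signals and can make sensitized cultures look less responsive.
4. Report the percentage of buffer responses above C separately, because mechanical sensitivity is itself a treatment effect.
5. Repeat the comparison in buffer-negative cells, a selected subset, and confirm with a TRPV1 antagonist, because pipetting can inflate capsaicin counts.
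6. Vary C and inspect traces, because this rule rests on one culture system and fails when noise and responses overlap heavily.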